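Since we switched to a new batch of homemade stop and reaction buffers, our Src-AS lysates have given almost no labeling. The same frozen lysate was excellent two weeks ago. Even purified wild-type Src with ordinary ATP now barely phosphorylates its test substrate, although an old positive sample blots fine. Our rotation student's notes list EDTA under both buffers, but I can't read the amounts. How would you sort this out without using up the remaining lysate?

My best bet is that the reaction buffer contains enough EDTA to chelate the magnesium, perhaps because it was added at the stop buffer concentration. Failure of purified Src with ordinary ATP points to the shared reaction conditions, and the old positive shows that blotting works. Your lysate is probably fine, so leave it frozen and troubleshoot with purified enzyme.

Make fresh reaction buffer yourself from trusted stocks, using your established recipe or 50 mM HEPES at pH 7.4, 100 mM NaCl and 10 mM MgCl2, without EDTA. Run Src, substrate and 100 µM ATP for 15 minutes at 30°C in fresh buffer, suspect buffer, and suspect buffer with an extra 25 mM MgCl2. Include a control without ATP, and stop everything directly in SDS sample buffer. Check the pH after adding magnesium, because binding to EDTA releases protons.

If extra magnesium restores activity, the buffer has too much EDTA or too little magnesium. If only fresh buffer works, the EDTA may be higher still, the pH may be wrong, or the bottles may have been swapped. Either way, discard the batch. If fresh buffer also fails, try commercial kinase buffer to bypass your stocks, then new ATP and another Src aliquot.

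EDTA belongs in the stop buffer, so that bottle is less suspect, but remake it too, aiming for 20 to 25 mM final against 10 mM magnesium. You can check it by splitting a successful reaction and stopping half each way. If you detect thiophosphate after PNBM alkylation, keep DTT and mercaptoethanol low until that step is complete, since they consume the reagent.

Once purified Src works, test 10 to 20 µg of lysate with and without the analog, and divide the rest into single-use aliquots at that thaw. Any lysate already diluted in the bad buffer, but not stopped or denatured, may be recoverable by spin desalting into the fresh one.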